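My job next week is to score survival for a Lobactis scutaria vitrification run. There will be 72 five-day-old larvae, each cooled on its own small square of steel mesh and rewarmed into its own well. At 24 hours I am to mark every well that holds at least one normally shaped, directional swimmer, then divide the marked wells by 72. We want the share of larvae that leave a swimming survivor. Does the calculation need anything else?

I remember that mesh-vitrified larvae of this coral give normal-looking swimmers at about a third to a half of the usual volume, probably because they crack into pieces that swim. That matters when larvae share a dish and swimmers are divided by the number loaded, since one larva could then count twice.

Here, though, each well receives one larva and scores once at most. Whether that larva shrinks or splits into three, it earns a single mark. I'll divide positive wells by 72 and report that as survival, as planned.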